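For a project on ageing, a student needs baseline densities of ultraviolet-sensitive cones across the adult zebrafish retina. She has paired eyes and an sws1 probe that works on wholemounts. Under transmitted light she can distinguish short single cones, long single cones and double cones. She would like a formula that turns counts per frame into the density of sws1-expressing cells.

Take the counts from a fixed retina that has never been hybridized, and use its hybridized partner to identify the cells. The reason follows from what each preparation measures.

Let C be the density of short single cones and f the fraction expressing sws1. Provided no other type expresses it, the desired density is D = fC. Counting label instead yields kfC, where k is the fraction retained and detected, ignoring shrinkage. Hybridization seems to dislodge cones patchily, so k can fall below one and vary with position, distorting both the height and shape of the map.

Within intact patches, however, f is simply labelled short singles divided by all short singles visible in brightfield. Score it in every region. If it is virtually one, then

D = C = n/A,

where n is the unhybridized count and A is frame area in mm². Evaluate this at about 200 systematic random sites.

The evidence for loss is narrow, so estimate k locally as labelled density divided by C. If only a subset expresses sws1, map the label across several fish and accept probable undercounting.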